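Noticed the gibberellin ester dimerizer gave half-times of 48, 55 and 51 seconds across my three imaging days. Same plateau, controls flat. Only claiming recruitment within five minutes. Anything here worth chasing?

No, there's nothing to chase. Half-times of 48, 55 and 51 seconds are ordinary day-to-day variation, and the matching plateaus and flat controls say the system is behaving consistently.

Your claim also has plenty of margin. Five minutes is more than five half-times even on the slowest day, so recruitment should be essentially complete by then.

Report a half-time of 51 ± 4 seconds (mean ± SD, three independent days), with the imaging temperature and dimerizer concentration, and show a time course alongside the controls. Call it an apparent half-time, since it includes cell entry and ester cleavage as well as binding, and go ahead with the write-up.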